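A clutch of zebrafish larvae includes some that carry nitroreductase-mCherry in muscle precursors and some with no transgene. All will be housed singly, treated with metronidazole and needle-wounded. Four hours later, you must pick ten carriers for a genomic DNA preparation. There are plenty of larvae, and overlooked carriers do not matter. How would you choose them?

**Model answer.** Fluorescence will be read after its source cells have been killed. A mobile label misleads when we ask which cell made it, as in plant roots, where free fluorescent protein drifts into neighbours and mimics gene expression there. Here, injured fibres may well turn briefly red, probably by absorbing mCherry from dying precursors, and that would spoil a count of fusion events.

This question, however, concerns the whole animal. Wherever the protein ends up within a larva, that larva needed the transgene to make it. Screen under a fluorescence microscope as usual, and pick ten with clear mCherry signal above wild-type background. Red precursors, fibres and debris all qualify.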